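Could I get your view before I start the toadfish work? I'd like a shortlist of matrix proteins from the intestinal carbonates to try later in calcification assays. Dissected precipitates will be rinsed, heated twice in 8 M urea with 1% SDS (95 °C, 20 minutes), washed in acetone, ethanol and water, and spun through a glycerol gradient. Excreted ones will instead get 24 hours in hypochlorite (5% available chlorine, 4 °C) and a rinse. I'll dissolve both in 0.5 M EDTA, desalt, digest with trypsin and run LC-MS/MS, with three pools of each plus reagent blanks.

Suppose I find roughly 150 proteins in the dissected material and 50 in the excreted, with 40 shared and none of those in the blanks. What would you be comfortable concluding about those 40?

The overlap is useful because your two cleanups attack exposed protein differently, although both do more than clean.

Hot urea generates cyanate, which carbamylates lysines and hinders trypsin, while hypochlorite oxidises and fragments any protein it reaches. Both mainly cost you identifications. They could explain much of the gap between 150 and 50, but would hardly create 40 shared matches. Allow for carbamylation and oxidation in the search, and don't interpret absence from excreted material as biological loss.

Heat and water washes can also dissolve or recrystallise these magnesium-rich, partly amorphous carbonates, releasing matrix or trapping nearby protein. To explain your overlap, though, the same contaminants would also have to survive a day of cold bleach in separate material. That is plausible for a few abundant proteins, but unlikely for most.

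The more relevant limit is that mineral growing in gut fluid can enclose bystanders, including digestive enzymes and mucus proteins. These would survive both cleanups and be absent from reagent blanks. Comparing abundance with intestinal fluid would help you prioritise.

I'd be comfortable calling the 40 candidate matrix proteins that are tightly associated with, and probably sheltered by, the mineral both before and after excretion. That is a sound shortlist, though it is incomplete and doesn't establish function. Start with those supported by multiple peptides across pools, favouring acidic or calcium-binding proteins enriched over gut fluid. Use recombinant or gently purified versions in the calcification assays, since these extracts may be chemically damaged.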